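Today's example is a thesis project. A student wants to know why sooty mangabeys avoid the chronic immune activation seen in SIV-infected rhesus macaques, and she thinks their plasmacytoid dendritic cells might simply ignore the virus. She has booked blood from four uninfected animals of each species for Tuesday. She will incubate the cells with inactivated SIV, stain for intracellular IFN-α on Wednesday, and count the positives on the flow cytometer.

Get the brefeldin A in two hours after the virus, in every tube. Why so soon? Because the interferon genes are already running hard, and in mangabeys they quiet down first. She can stain only what she traps. If she leaves secretion open for eight hours, the macaque cells will still have something to show her, but the mangabey burst may be mostly over. She would appear to confirm her hypothesis just by arriving late. She should also start as soon as the blood is drawn, since limited evidence suggests that waiting blunts mangabey cells.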